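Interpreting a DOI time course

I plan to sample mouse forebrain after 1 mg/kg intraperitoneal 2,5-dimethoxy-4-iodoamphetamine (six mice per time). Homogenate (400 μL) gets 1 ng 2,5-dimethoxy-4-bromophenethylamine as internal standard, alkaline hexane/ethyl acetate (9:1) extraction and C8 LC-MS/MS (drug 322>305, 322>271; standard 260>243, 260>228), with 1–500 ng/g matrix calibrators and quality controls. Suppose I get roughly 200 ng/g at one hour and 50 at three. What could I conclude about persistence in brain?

Following a DOI molecule from the injection, it is absorbed within minutes, enters the brain as a lipophilic amine and partitions into tissue, then leaves as blood levels fall. Some will be in trapped blood at dissection, but blood is only a few percent of forebrain volume, so its concentration would have to far exceed the tissue's to distort your result. That is unlikely for this drug.

While the tissue waits for extraction, DOI should change little, because its alpha-methyl group resists monoamine oxidase. Your internal standard, 2C-B, lacks that protection and could be degraded in warm homogenate, inflating the ratio. Cold handling and prompt alkalinisation leave little opportunity, and explaining the decline would require a fourfold difference in loss between time points. Both amines then extract as free bases, their masses are distinct, and matrix calibrators cover both readings.

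You could conclude that parent DOI is still clearly present at three hours, having fallen about 75% from one hour. That gives an apparent forebrain half-life of roughly one hour over this interval. Two times cannot establish the peak or exclude a slower tail, and total tissue concentration does not directly give receptor occupancy.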